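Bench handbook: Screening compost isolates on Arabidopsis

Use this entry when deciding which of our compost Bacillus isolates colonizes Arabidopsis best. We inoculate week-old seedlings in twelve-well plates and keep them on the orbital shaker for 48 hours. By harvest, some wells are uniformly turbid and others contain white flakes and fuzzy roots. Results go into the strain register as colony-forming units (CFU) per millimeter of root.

1. Prepare at least twelve seedlings per isolate, plus imaging spares, because you need two assays.
2. Dip each root slowly in fresh medium twice, then stop. The fuzz can be fragile biofilm, and washing until it disappears discards real colonizers that sonication cannot bring back.
3. Photograph the spares before and after dipping to learn which isolates shed. Evidence for this loss comes from one Bacillus lineage, so always look.
4. Harvest half the seedlings to measure what stays attached.
5. Make each remaining seedling the sole inoculum for a sterile neighbor in fresh medium. Shake for 48 hours at about 90 rpm, then dip and harvest the neighbor. This can reveal good colonizers with ordinary direct counts.
6. Vortex each harvested root with glass sand in 1 mL of saline for five minutes. Check dispersal microscopically before plating, since a clump yields only one colony.
7. Rank mean log CFU/mm for each assay. When the orders differ and shedding is heavy, favor the neighbor counts, because the direct counts are then only minimums.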